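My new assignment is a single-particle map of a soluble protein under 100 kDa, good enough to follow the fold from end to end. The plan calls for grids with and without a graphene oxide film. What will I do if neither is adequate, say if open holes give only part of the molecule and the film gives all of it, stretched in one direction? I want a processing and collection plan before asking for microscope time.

The usual move is to abandon the open-hole data and tilt the coated grids, but that gives up signal to obtain views I may already own. A map dominated by partial particles can conceal complete ones. Human kinesin-binding protein (KBP) does this in thin ice with a phase plate: about a fifth of its unsupported particles are intact, and their orientations complement those on graphene oxide. Whether other proteins do so is unsettled, so I'll start from that procedure and verify it on mine.

First, I'll go back to the whole open-hole stack, because earlier cleaning may have thrown out the rare classes I want.

Second, I'll remove the dominant partial classes and repeat 2D classification with more classes. This is the crucial step, as it gives a minority room to form its own averages.

Third, I'll keep everything sharp and complete, regardless of population, letting the graphene oxide classes show me what complete looks like. I'll trust this selection over 3D classification, which on limited evidence distinguishes the forms less accurately.

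Fourth, I'll check that the rescued classes include views the film seldom gives. If so, I'll merge the intact particles from both preparations and refine. Directional resolution should improve, and the formerly absent region should stay well defined.

Fifth, if the right classes exist but hold too few particles, I'll collect more untilted data in thin unsupported ice. Holey gold at 0.3 mg/ml works for KBP, so I'll begin there.

Tilting remains a real option, since it can improve isotropy even for proteins this small. It can also fail, as at 40° for KBP on graphene oxide with a phase plate, but the reason is unresolved and that sets no size limit. I'll reclassify first, then book a trial at 30–35° if the views are still missing.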